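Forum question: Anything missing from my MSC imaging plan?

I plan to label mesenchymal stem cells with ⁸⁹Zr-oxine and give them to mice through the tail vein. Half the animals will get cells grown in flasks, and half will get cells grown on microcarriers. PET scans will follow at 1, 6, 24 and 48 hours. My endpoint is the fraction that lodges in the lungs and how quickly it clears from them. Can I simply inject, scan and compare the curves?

Best answer: Yes, you can. The trouble with this label comes when people want bone homing or blood kinetics. Some ⁸⁹Zr escapes from the cells, circulates and collects in the skeleton, so those experiments need the chelator deferoxamine throughout imaging, along with an unchelated comparison group.

Your endpoint is lung lodging and clearance, and scanning without chelator follows that adequately for MSCs. Draw your lung regions the same way in every mouse, correct for decay, express the activity as a percentage of the injected dose, and compare the two preparations as planned.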